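**Comparing like parts**

A hurried reader of an ash dieback survey might take low shoot mortality on ravaged saplings as recovery. But the shoots easiest to tag on such trees are often vigorous basal sprouts, which appear, for unexplained reasons, to escape much of the damage. Other trees are represented by ordinary branches.

In general, groups represented by different kinds of part can differ for that reason alone.

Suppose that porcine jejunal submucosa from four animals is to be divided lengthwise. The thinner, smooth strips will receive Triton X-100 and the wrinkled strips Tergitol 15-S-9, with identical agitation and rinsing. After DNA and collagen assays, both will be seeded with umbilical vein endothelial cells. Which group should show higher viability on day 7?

Each treatment is represented by its own type of tissue, and will inherit that type's performance. Smooth strips, like the sprouts, flatter their group. The direction has to be known from experience, which is limited but puts smooth tissue about 40 points ahead, against about 20 for Tergitol's advantage within a region. Expect Triton to appear the winner, and the better detergent to be discarded.

Strips from opposite sides cannot rank detergents, however well their DNA, collagen and histology agree. After cutting along the boundary, subdivide both strips from every animal and allot the pieces randomly to both detergents. Keep the day-7 endpoint, and compare smooth with smooth and wrinkled with wrinkled, counting each animal as one replicate.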